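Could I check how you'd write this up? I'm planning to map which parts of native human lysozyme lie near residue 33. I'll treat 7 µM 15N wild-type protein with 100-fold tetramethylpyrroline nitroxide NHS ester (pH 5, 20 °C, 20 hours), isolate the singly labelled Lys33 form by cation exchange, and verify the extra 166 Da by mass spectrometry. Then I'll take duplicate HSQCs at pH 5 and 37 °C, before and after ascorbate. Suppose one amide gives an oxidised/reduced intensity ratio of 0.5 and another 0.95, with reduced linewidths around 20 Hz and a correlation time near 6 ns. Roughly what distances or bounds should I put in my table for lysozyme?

I'll follow the label from attachment to the final number. Acylation removes Lys33's charge, so I first wonder whether the protein stays native. To spoil distances that are already uncertain by several ångströms, it would need a substantial rearrangement. That seems unlikely for one surface lysine on a protein with four disulfides, far below its melting temperature at pH 5 and 37 °C. Overlaying the reduced and unmodified HSQCs would confirm this if the shifts are only local.

Next I ask whether the radical is fully on, then fully off. Unlabelled protein is removed by cation exchange, but the mass increase hardly distinguishes nitroxide from hydroxylamine. Either prior reduction or incomplete ascorbate treatment would push the ratios towards one. However, this nitroxide is stable under these mild conditions, and excess ascorbate reduces it given time. Even 10% inactive label would change a true ratio of 0.44 to 0.5, which is under 1 Å. I would just check that the reduced intensities have plateaued.

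For the conversion, I use ratio = R2 exp(−Γt)/(R2 + Γ), with R2 = π × 20 ≈ 63 s⁻¹ and an assumed total INEPT time of 10 ms. Ratios of 0.5 and 0.95 give Γ of about 30 and 2 s⁻¹. Then r⁶ = (K/Γ)[4τc + 3τc/(1 + ω²τc²)], with K = 1.23 × 10⁻³² cm⁶ s⁻² and τc = 6 ns. The second term is negligible at usual fields, giving about 14.6 and 23 Å. The latter is poorly determined, because 0.95 is within a few percent of no effect.

I would tabulate the first amide as roughly 15 Å, with bounds of about 11–19 Å, and the second as more than about 20 Å, with no upper bound. I would label both as distances from the nitroxide on Lys33 to the amide proton, weighted towards the flexible label's closest approaches.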